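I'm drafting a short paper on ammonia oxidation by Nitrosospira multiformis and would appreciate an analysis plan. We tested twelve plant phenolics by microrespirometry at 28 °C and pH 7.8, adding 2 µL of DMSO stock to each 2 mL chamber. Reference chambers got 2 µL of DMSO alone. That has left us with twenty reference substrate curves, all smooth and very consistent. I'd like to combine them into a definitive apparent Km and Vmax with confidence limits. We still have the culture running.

A screen accumulates reference curves designed to isolate each compound's effect from that of its solvent. All twenty of yours thus contain 0.1% DMSO, which can leave growth untouched while reducing apparent Km and Vmax by some 10% to a third. N. multiformis appears more vulnerable than Nitrosomonas europaea. Affected curves still look smooth, so combining yours could put narrow limits around low values. Experience varies among laboratories, which is why you should measure the effect in your own chambers.

First, mark the existing estimates as specific to DMSO and probably low. Do not scale them up by an assumed factor. Choose an acceptable range for the solvent effect now, such as ratios of 0.90 to 1.10.

Second, and most importantly, collect curves without solvent. Wash about four separately grown cultures and run each side by side with no DMSO and with 0.1%, raising ammonium until the rate levels off. Including 0.05% and 0.2% will show whether the effect follows dose.

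Third, keep every chamber at 28 °C and pH 7.8, and say which substrate form Km describes. To convert total ammonium to free ammonia, multiply by 1/(1 + 10^(9.15 − 7.8)), or about 0.043.

Fourth, fit each curve individually to v = Vmax × S/(Km + S). Form the DMSO-to-solvent-free ratio of each parameter for every culture. Vmax/Km alone can look unchanged when both have dropped.

Fifth, obtain 95% limits as exp(mean ± t × SD/√n), using the natural logs of the ratios and t = 3.18 for four pairs. Your twenty curves qualify for reuse only if both intervals are wholly inside your range. Failing to reach significance is insufficient.

Finally, lead the paper with solvent-free means and intervals across cultures, and give the solvent effect its own line. For any follow-up on mechanism, dissolve the phenolics in medium where possible. Where you cannot, use one minimal DMSO level throughout, alongside solvent-only and solvent-free chambers.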